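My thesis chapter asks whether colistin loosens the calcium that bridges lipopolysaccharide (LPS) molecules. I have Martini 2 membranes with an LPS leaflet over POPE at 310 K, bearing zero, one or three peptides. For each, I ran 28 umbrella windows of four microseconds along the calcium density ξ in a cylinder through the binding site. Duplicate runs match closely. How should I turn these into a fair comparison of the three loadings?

Start by finding out which windows have solidified. Calcium-starved LPS can freeze in Martini 2, water included, and extra colistin shifts the onset toward milder depletion. This could make a loosening peptide appear to tighten binding. Your duplicates would still match if both froze.

1. From the last microsecond of every window, produce separate time-averaged lateral maps of calcium, LPS core and headgroup water. Look especially for water resolving into distinct spots.

2. Over that interval, average the lipid A phosphates' root mean square fluctuations, √⟨|x − ⟨x⟩|²⟩, and plot them against ξ. Freezing begins where they fall below the unbiased, peptide-free level and the maps sharpen. Inspect earlier blocks for its timing.

3. Now calculate the profiles, label the frozen portions and fit F = k(ξ − ξ₀)² + c near each minimum. Read smaller k as easier displacement only where every loading is mobile. Without such a range, or if stiffness follows freezing, report the two as confounded.

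This safeguard has not been validated, so check the direction in all-atom runs with and without colistin, applying the same tests.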